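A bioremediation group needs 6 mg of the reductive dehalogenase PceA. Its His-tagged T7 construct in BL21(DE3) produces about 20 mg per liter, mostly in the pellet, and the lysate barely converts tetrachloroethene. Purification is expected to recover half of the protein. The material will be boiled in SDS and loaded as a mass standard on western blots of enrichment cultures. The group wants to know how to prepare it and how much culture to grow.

Let Y be the mass of PceA made per liter, V the culture volume and r the fraction recovered. The purified mass is

M = Y × V × r.

Catalysis additionally requires proper folding, cobalamin and two [4Fe-4S] clusters. If f is moles of cobalt per mole of protein, and a is the specific activity of the cobalamin-loaded protein, total activity is approximately

A = M × f × a.

A system can therefore give a large M and a tiny A. When activity is the goal, this is why T7 expression in BL21(DE3) can disappoint. A better starting point among stock strains is then trc in DH5α with a high-copy B12 uptake plasmid, even a nominally T7-driven one, checked for each enzyme.

Here the protein will be boiled in SDS, which unfolds it and releases its cofactors. Within the blot's linear range, the signal is

S = k × m,

where m is the mass loaded and k reflects transfer and detection. Neither f nor a appears. Protein yield is the right criterion, and the existing system is suitable.

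Rearranging the first equation gives V = M/(Y × r) = 6/(20 × 0.5) = 0.6 liters. The usual procedure follows.

1. Grow one liter to leave a margin, and induce aerobically as before.
2. Lyse the cells, then collect and wash the inclusion bodies.
3. Dissolve them in buffered 8 M urea and purify on nickel resin under denaturing conditions.
4. Exchange into an SDS-containing buffer, measure protein with a detergent-compatible assay, and correct for purity on a gel.
5. Run a dilution series beside the enrichment samples, fit k from the background-subtracted signals, and calculate each unknown as m = S/k.

The weak conversion of tetrachloroethene has no bearing on this calibration.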